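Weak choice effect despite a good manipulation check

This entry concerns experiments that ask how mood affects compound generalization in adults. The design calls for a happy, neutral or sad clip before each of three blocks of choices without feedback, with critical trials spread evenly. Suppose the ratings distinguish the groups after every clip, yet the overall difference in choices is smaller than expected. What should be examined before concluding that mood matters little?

Examine the pooling first. In this design, the clips' influence on choices falls across blocks although their influence on ratings holds. Combining three blocks typically removes about a third to a half of the initial effect, and a good manipulation check gives no warning.

To recover the initial effect, refit the trial-level choices with a mixed-effects logistic regression. Enter group (1 for happy, 0 for neutral, −1 for sad), block (0, 1, 2) and their interaction, with random effects for participants. The group term is the first-block effect, and the interaction is its change per block. Plot the group differences by block as well, expecting the widest separation at the start.

Reanalysis does not stop the fading. For future runs, the first remedy to try is concentrating critical trials after the first clip. It is untested, so pilot it against an even schedule and move to fresh stimuli if it does not help.

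For the current dataset, base the conclusion about mood on the first-block estimate and report the change across blocks with it.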